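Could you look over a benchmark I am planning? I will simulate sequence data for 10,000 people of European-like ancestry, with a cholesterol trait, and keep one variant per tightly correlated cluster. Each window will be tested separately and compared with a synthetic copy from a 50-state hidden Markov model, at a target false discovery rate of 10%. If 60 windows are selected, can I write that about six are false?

Neighbouring variants are inherited together, so noncausal windows pick up signal from causal ones. Your synthetic copies, called knockoffs, are negative controls meant to allow for that. But in simulated European-like sequences tested window by window, the 50-state kind exceeds the target for both common and rare variants. Six is an underestimate.

Measure the rate first. Simulate a few hundred traits with known causal variants on a typical 200 kb region and run your pipeline. Average the fraction of selected windows lacking a causal variant, scoring empty selections as zero. Treat rare and common variants separately, and strengthen the effects if almost nothing is selected.

If either average exceeds 10% beyond simulation error, report it or switch to sequential regression knockoffs, which hold the target in this setting. Keep one variant per cluster at |r| > 0.75. Regress each in turn on up to 21 of its most correlated neighbours (within 100 kb, |r| > 0.05) and their existing knockoffs. Add permuted residuals to the fitted values, making five sets jointly. Then repeat the simulation before quoting a count.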